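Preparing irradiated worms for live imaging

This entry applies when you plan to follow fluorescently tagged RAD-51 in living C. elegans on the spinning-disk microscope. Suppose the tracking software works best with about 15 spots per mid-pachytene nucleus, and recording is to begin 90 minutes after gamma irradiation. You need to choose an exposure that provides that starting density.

The usual shortcut is to divide the desired count by 2.3 breaks per Gy, but predicted breaks are a poor guide to visible foci. Immunostained wild-type mid-pachytene nuclei gain only about 0.7 foci per Gy one hour after 10 to 30 Gy. For live work, begin as follows.

1. Give the tagged strain 0, 10 and 30 Gy. Even fixed-sample yields differ among labs, and your tag, timing and optics could each alter the slope.

2. Image about six gonads per dose at 90 minutes with your recording settings, so that the counts reflect what the software will see.

3. Score only mid-pachytene. In stained gonads, premeiotic and late pachytene nuclei have fewer foci and would pull the mean down.

4. Treat 30 Gy as the starting limit if location matters. In stained wild type, the bias toward chromosome arms disappears at 60 Gy.

5. Plot spots against dose, labeling them as foci because their relation to break number is unresolved. Use the dose at which your curve reaches 15.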